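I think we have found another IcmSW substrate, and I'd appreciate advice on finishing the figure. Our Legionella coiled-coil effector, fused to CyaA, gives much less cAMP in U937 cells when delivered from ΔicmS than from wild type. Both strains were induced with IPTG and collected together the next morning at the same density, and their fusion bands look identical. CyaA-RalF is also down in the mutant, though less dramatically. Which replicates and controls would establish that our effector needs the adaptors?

The fall in RalF stands out, because RalF does not need IcmSW. Your overnight cultures had probably entered stationary phase, when ClpAP removes DotL from cells lacking IcmS. With that coupling protein depleted, the mutant exports poorly in general, however well densities and fusion bands agree. Your candidate may still be dependent, but these readings cannot say how strongly.

Change the timing before adding replicates. Track DotL hourly in both strains or, without an antibody, assay RalF at successive harvests to find when export is still equal. Start IPTG in early exponential phase so that about 2.5 hours of induction ends in late exponential phase, inside that window. Secretion is already functional, so motility is unnecessary.

Spin equal numbers of washed bacteria onto differentiated U937 cells for a one-hour infection. Add SdeA as a dependent control and a secretion-deficient strain as the blank. Plot blank-subtracted mutant cAMP as a fraction of blank-subtracted wild-type cAMP. Your claim holds if RalF returns to about one while SdeA and your candidate remain low.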